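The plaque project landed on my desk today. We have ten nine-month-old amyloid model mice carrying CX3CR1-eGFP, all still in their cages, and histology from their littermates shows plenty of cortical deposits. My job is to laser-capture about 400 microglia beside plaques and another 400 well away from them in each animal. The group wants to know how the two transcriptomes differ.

Ordinarily I'd anchor soluble eGFP with paraformaldehyde, but even moderate fixation wastes RNA that I cannot spare. Simply freezing would leave the microglia faint.

So I'll use sucrose on unfixed tissue. That means perfusing 20 ml of PBS, then 20 ml of 20% sucrose in PBS. The brains spend a night in the fridge in 30% sucrose in PBS before entering −40 °C isopentane. Cells should still show after ethanol and xylene, with an RNA integrity number above 8. The evidence is narrow, so I'll verify both on my first dried slide.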